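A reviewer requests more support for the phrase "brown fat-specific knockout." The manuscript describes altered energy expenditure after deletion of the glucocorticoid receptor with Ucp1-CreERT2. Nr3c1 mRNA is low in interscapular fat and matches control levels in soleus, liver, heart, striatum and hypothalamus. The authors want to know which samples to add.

The gap is that a tissue panel covers only what someone thought to collect. This driver, although highly selective, can recombine in a small fraction of choroid plexus cells while all those samples look normal. Choose additional samples by imaging.

1. Breed the same line to Rosa26-tdTomato, matching age, tamoxifen treatment and temperature. Add Cre-negative and uninduced controls.
2. Screen organs widely by fluorescence stereomicroscopy, then examine sections, including ventricles with undamaged choroid plexus.
3. Isolate each labeled site from knockouts and assay the recombined Nr3c1 allele, since reporters can overstate deletion.
4. If cold exposure was used, remeasure Nr3c1 in white fat. Browning leads to deletion only while tamoxifen is present.
5. If receptor loss elsewhere could explain the phenotype, verify it with another driver or local deletion.

If the cross is not feasible, limit the claim to the assayed tissues and name the choroid plexus as an unexamined site of reported recombination. That evidence is slim and qualitative, and it proves neither receptor loss nor a physiological consequence.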